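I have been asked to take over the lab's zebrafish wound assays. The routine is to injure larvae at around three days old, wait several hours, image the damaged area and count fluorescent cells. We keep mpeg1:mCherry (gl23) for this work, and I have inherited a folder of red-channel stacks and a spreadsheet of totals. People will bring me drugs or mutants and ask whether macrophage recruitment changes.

Before counting, I need to know what a red cell is. In gl23 it can be a neutrophil, so anything that keeps neutrophils away could masquerade as a macrophage phenotype. At a six-hour tail wound, red totals could run about a third too high. Better optics would only give me clearer pictures of the wrong cells.

My first job is therefore a cross to mpx:GFP (i114). I will image larvae carrying both reporters through their full depth, using single-reporter siblings to set thresholds and check bleed-through. Within a fixed region, I will sort cells slice by slice into red-only (R), green-only (G) and evenly filled with both (D). Red cells with just green inclusions stay in R.

Macrophages are then R, and neutrophils are G + D. I will also log D/(R + G + D) for every group, because the overlap varies with lines and injury, and the evidence for its size is limited. The inherited totals have no green channel, so I can only call them mCherry-positive cells.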